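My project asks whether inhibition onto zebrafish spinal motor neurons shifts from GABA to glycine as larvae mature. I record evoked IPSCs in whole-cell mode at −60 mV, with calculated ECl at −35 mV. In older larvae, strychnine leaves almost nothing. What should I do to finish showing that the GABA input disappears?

First rule out a GABA input with little driving force. GABA-A and glycine currents may reverse 10–15 mV apart, and as far as roughly 30 mV negative to calculated ECl, making a substantial conductance almost invisible at −60 mV.

In every neuron, evoke responses from −105 to +15 mV before and during strychnine, then verify that gabazine eliminates the rest. Plot the resistant and subtracted currents against corrected voltage. Use their slopes at −60 mV to compare g_GABA/(g_GABA + g_gly) across ages. Findings vary between laboratories, so see where each curve reverses in your fish.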